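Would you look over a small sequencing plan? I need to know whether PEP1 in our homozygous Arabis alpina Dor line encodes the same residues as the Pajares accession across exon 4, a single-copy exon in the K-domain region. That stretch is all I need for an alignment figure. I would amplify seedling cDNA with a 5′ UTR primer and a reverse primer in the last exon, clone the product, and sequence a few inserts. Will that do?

Each insert you read will be a copy of one spliced transcript that your primers amplified. In Dor, PEP1 transcripts begin at either of two tandem copies of exon 1 and then continue into a common set of downstream exons. The forward primer determines which beginning dominates the clones. Anyone seeking the complete coding sequence therefore needs separate reactions with two forward primers, and needs to connect the forms to their genomic copies.

You are asking only about exon 4, which is single-copy in a homozygous line. Whichever first exon a clone carries, its exon 4 came from the same stretch of DNA. Even a strong primer preference would leave your answer unchanged, so your one pair will do.

Use a proofreading enzyme and sequence three or four inserts, with clean reads across that exon on both strands. Take their consensus so that an isolated polymerase error does not pass for a substitution. Translate it in the gene's reading frame, align it with Pajares, and put that segment in your figure.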